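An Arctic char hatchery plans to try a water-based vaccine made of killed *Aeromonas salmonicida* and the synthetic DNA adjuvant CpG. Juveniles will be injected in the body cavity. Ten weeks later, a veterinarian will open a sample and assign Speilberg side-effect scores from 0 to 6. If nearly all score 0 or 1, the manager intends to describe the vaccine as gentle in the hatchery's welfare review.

**1. This vaccine pairs a water-based bacterin with CpG. Why does that matter?**

In juvenile rainbow trout at 15 °C, that pairing leaves most fish swollen with abdominal fluid at about three weeks, while the plain bacterin commonly produces single pigment spots. Speilberg scores stay low in both cases. How often char react this way isn't established, so the hatchery needs to look.

**2. What would low scores at ten weeks show?**

They would show that adhesions were absent or slight. The scale omits fluid and mentions pigment only at grades 5–6. Moreover, the swelling in trout has disappeared by ten weeks.

**3. How should the plan change?**

Add an examination at about three weeks, and include uninjected and buffer-injected char, kept alike, on both dates. Have the veterinarian, blinded to treatment, assign Speilberg scores, grade pigment and adhesions separately from 0 (none) to 3 (extensive), and record distension and fluid individually. Extra pigment or fluid in vaccinated char, despite similarly low scores, reveals a missed reaction. Write the welfare verdict after both examinations.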